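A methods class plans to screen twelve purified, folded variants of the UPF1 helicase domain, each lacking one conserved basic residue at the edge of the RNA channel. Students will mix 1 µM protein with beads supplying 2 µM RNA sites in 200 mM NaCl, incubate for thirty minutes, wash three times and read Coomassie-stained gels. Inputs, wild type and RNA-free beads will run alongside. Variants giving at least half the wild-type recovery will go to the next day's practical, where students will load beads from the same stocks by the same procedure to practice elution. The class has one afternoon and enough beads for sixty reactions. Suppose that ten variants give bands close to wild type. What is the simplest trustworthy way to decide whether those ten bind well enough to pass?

The obvious reading is that a band close to wild type earns a pass. The strongest objection is that 2 µM RNA sites may be far above the dissociation constant, so a variant could have lost considerable affinity and still load almost completely. Similar bands therefore need not mean similar affinities, although results differ between labs on whether losing a single contact leaves a band near wild-type strength.

Passing, however, is defined by recovery, and the next day's practical uses the same stocks and the same loading procedure. A weaker binder that loads in 200 mM NaCl and survives three washes has done exactly what will be asked of it. A titration or harsher wash would answer a different question and could reject perfectly usable variants.

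The bands could also mislead if protein stuck to the matrix or precipitated, but the variants are folded and the RNA-free beads would expose either problem. Unequal protein amounts would show in the inputs. Coomassie staining is only roughly quantitative, which matters near the cutoff, but a band close to wild type can ordinarily be distinguished from one half as strong on the same gel.

One reaction with RNA and one without for each variant and wild type takes 13 × 2 = 26 of the sixty available, so the planned comparison fits comfortably.

The planned gels are sufficient. Compare each band with wild type, allowing for its input and RNA-free background, and pass all ten if they remain clearly above half. They are very likely to load well again the following day, and no further binding experiment is needed.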